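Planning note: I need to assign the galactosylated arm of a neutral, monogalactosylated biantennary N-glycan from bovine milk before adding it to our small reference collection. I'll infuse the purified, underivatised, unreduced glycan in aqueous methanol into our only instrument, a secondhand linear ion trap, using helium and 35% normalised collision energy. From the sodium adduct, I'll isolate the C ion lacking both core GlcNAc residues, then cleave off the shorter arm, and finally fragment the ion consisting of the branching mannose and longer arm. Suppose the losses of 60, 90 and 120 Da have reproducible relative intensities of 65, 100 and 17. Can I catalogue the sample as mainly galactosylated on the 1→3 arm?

Let's start with what the last ion can tell us. The C ion exposes the branching mannose as a reducing end, so its ring can open and shed fragments according to where the remaining arm is attached. With an arm at position 6, we can lose two, three or four carbons from the other end while keeping the arm, giving losses of 60, 90 and 120 Da. With an arm at position 3, we expect mainly water loss and some loss of 90, without that full series. Our substantial 60 and detectable 120 therefore point to a longer arm linked 1→6.

Could the instrument be misleading us? Normalised collision energy does not transfer exactly between traps, but we are relying mainly on which losses occur. Rearrangement is also much less troublesome for sodium adducts than for protonated glycans. Neither gives us a good reason to reverse the assignment.

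Now we need to ask whether that last ion represents the sample. A purified monogalactosylated glycan can still contain both arm isomers, which have identical masses, and we have kept only the molecules that lost their shorter arm. A substituent at position 3 of a reducing sugar leaves particularly readily, so this step is likely to favour molecules with the short arm at 3 and the galactosylated arm at 6. The other isomer would tend to lose its longer arm and drop out of our isolation window. We could thus get a reproducible 1→6 pattern even from a minority component, and these three intensities cannot tell us how strong that enrichment was.

So we cannot catalogue it as mainly 1→3, and calling it mainly 1→6 would also risk a wrong reference entry. We should record that the 1→6 galactosylated isomer is present, with proportions undetermined. To earn the word “mainly”, we would need to compare both arm losses from the C ion against known mixtures of authentic isomers on our trap.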